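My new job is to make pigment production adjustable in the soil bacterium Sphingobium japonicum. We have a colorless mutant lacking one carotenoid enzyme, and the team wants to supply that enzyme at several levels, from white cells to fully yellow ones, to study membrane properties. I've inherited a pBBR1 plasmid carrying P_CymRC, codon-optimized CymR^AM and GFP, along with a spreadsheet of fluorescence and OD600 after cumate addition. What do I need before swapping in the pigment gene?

The white end will be hardest, because a little enzyme can make noticeable pigment. That makes this repressor a doubtful starting point. Its S110G and A171V substitutions increase uninduced expression on pBBR1 and narrow the dosing range. Lying outside the DNA-binding domain doesn't make them harmless to repression.

First, I'll restore serine 110 and alanine 171. A171V is the bigger contributor, but either change causes leak, so both must go. I'll leave P_CymRC and the rest of the codon-optimized cassette alone. This hybrid, CymR^GV, is my best candidate for a tight off state.

Second, I'll compare it with the inherited and canonical circuits on the same backbone in our strain. Its advantage is known only for pBBR1 in E. coli and Burkholderia. Sphingobium consumes various aromatic compounds, so I must also check whether cumate disappears from the medium and validate induction separately if it does. If the circuits rank oddly, I'll swap the residues in both directions to distinguish protein effects from codon and promoter effects.

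Third, I'll run solvent alone and doses from a few micromolar to around 200 µM, extending the series until it levels off. Each well gets the calculation (fluorescence − blank fluorescence)/(OD600 − blank OD600). I want separate judgments of basal signal, top signal and the span of useful doses.

Fourth, I'll insert the pigment gene, blot uninduced cells for the enzyme, and compare their extracted pigment with that of the enzyme-free mutant. Neither faint GFP nor a blank blot proves that no product forms. If the residual color matters, I'll move to one chromosomal copy and measure again.

Last, the membrane work needs an empty circuit and a backbone with no circuit, both with and without cumate. CymR alone can alter a host's proteome, and I don't want to credit carotenoids for that.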